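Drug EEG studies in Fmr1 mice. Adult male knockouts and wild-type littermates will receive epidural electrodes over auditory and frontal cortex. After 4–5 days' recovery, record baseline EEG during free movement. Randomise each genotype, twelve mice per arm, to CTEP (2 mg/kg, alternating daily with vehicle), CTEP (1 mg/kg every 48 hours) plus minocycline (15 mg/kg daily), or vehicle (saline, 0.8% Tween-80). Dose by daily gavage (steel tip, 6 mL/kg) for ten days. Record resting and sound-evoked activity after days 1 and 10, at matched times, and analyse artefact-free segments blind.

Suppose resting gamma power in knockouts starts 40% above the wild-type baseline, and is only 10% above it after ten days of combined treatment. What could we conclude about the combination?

A fall from 1.4 to 1.1 times the wild-type baseline is about 21% in power, or only 11% in amplitude, so a modest non-drug effect could explain it.

The saline and dilute Tween-80 are unlikely to alter gamma that much. The steel tip and restraint, however, deliver ten days of stress and habituation. Gamma depends on arousal and movement, and Fmr1 knockouts are hyper-reactive, so repeated handling could shift their EEG more than that of wild types. This could plausibly account for much of the fall, even in artefact-free segments.

The electrodes also provoke a tissue response. Baseline comes only 4–5 days after surgery, and further healing could change amplitude appreciably, although probably in both genotypes.

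The result alone therefore does not show drug benefit, and vehicle-treated knockouts may well improve too. The deciding comparison is their change by day 10 against the change with combined treatment, with the wild-type arms revealing general drift. A similar fall would point to the procedure, and would justify longer recovery and voluntary oral dosing. A clearly larger fall with treatment would support the regimen, but establishing either drug's contribution would need arms receiving minocycline alone and 1 mg/kg CTEP alone.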